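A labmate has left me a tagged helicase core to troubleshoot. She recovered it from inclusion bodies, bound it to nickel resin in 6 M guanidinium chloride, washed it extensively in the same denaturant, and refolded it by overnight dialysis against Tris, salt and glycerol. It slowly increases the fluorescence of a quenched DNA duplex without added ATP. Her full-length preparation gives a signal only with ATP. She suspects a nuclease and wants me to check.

Could the core have brought nucleotide along? That is a concern when a motor stays folded throughout purification, because bound nucleotide may outlast overnight dialysis. This one was unfolded, washed thoroughly and refolded without nucleotide, so further dialysis would have nothing of that kind to remove.

Her suggestion is the sensible place to begin. I will incubate the labeled duplex with the core, take time points, and run them on a denaturing gel beside a protein-free control. Shortened strands would indicate a nuclease. If they stay whole, I will test for melting by single-strand binding.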